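Can a control overshoot the zero that it is meant to mark? Immune cells in collagen, given the same attractant concentration inside and outside the gel, should wander aimlessly. They can instead creep outward, possibly because the gel binds attractant. Deducting that movement makes true attraction look weaker.

Fluorescent tension sensors offer a stronger example. A version missing one anchor should report no force, yet can read above the complete sensor, possibly because its shape changes. Subtraction then implies negative tension. Both references lean in the direction of the effect.

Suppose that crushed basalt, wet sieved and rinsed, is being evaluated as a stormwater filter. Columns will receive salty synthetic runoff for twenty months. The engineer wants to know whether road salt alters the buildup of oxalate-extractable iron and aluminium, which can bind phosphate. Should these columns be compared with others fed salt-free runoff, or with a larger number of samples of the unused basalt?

One candidate reference is in a state that the test material will leave behind. Any signal peculiar to that state gets deducted from the effect. Unused basalt corresponds to the shortened sensor, although only the arithmetic is shared. Its broken faces and adhering fines probably dissolve readily until leaching removes them, so salt could be blamed for a decline that water alone would cause.

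Choose the salt-free columns. Even washed, fresh basalt can yield more to oxalate or acetate than basalt weathered for twenty months, so subtracting it can give negative values and does not quantify secondary phases. Replicate both feeds, match their volumes and duration, and extract identically. Report oxalate-extractable pools, with salty minus salt-free as the relative effect.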